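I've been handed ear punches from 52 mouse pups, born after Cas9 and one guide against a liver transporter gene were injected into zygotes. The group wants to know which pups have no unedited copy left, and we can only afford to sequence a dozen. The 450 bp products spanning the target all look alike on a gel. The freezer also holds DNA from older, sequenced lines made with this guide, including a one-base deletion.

The obvious move is reamplifying with a primer ending across the cut and looking for blanks. But at 1.5 mM MgCl₂, Taq can extend on small indels, so I'd discard real knockouts. I'll first test annealing temperature and magnesium on wild type and that deletion. Hotter annealing may suffice at 16–30 cycles, but labs disagree, so I need my own check. Around 0.8–1.0 mM, indels can stay blank through 40–45 cycles while roughly 1% wild type still shows. I'll titrate finely, work just above where wild type fails, and sequence the blank pups.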